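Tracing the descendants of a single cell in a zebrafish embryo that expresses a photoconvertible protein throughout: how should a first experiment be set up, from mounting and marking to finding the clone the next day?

I would convert a superficial cell with a confocal's 405 nm laser, ideally at late gastrula or early somite stages, since fewer subsequent divisions mean less dilution of the red protein.

1. Raise embryos in the dark and handle them under amber light. Keep unconverted siblings as controls.
2. Dechorionate and mount in 0.7% low-melt agarose, cooled to about 35 °C, with the target against a glass-bottomed dish. Add 0.016% tricaine if they are twitching.
3. Find the cell with weak 488 nm light and a 20x to 40x water objective.
4. Draw a small region inside it. Start at 2 to 5% 405 nm power in one-second bursts, stopping when red, imaged at 561 nm, plateaus. Calibrate on spare embryos.
5. Immediately take a stack to confirm that only one cell is red, because the beam also converts above and below focus. Record landmarks.
6. Free the embryos and raise them individually at 28.5 °C in darkness.
7. Next day, anaesthetise, remount and take overlapping stacks in 2 µm steps with sequential channels. Search in red, as descendants will have made fresh green protein. Compare with controls, since yolk and pigment cells autofluoresce.

Start with about ten embryos. If the clone is too faint, convert later or image sooner. Nuclear-localised protein makes counting easier in follow-up experiments.

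If neighbours keep converting and your protein is Dendra2, try primed conversion, which acts mainly at the focus. Using an objective near NA 1.3, scan a cell within 50 µm of the coverslip quickly with 2 to 4 µW of 473 or 488 nm and 1 to 2 mW of 635 nm together. Check selectivity and survival on spare embryos.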